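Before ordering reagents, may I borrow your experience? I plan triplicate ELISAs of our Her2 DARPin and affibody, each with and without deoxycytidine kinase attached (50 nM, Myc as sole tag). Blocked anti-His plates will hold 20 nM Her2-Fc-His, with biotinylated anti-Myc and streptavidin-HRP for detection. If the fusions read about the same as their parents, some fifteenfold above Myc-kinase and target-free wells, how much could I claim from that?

Sticking to the plate would have to supply most of a fifteenfold signal to mislead. Low target-free wells exclude that, and low Myc-kinase wells exclude adhesion through the kinase or tag. Fc binding is not directly tested, but two unrelated Her2-selected scaffolds would both have to bind it strongly. Although affibodies descend from protein A, their Fc-binding face is the one randomised during selection, so this is unlikely. An irrelevant Fc-His well would check it cheaply.

Saturation matters more for the wording. Assuming 100 μL, each well receives 5 pmol of binder against at most 2 pmol of target, with probably well under 1 pmol captured. At 50 nM, dissociation constants of 0.1 and 5 nM give roughly 100% and 91% occupancy, so a fiftyfold affinity loss could pass unnoticed. Deoxycytidine kinase also dimerises, adding avidity and a second Myc tag, which could mask weaker binding.

The result would therefore support the claim that both fusions retain specific binding to immobilised Her2 ectodomain, with signals comparable to their parents at 50 nM. The design is sound for that purpose. Comparing apparent affinities would require a titration from roughly 10 pM to 100 nM, while cell binding, uptake and kinase activity need separate assays.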